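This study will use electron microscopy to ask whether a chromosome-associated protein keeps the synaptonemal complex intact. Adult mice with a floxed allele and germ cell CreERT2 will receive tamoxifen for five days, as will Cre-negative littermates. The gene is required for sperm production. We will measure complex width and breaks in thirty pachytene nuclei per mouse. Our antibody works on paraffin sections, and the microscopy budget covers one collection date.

Micrographs show only cells that survived until fixation. A needed protein can disappear from spermatocytes in days, and if those cells die while precursors stall, thirty nuclei can still be found weeks later, mostly with the gene intact. A generous clearance period could thus produce a false negative.

We will first examine paraffin sections from days 0, 2, 4, 6 and 8 after treatment, since timing is poorly established across genes. Staining for SYCP3, H1t and the target will give mid-to-late pachytene cells per staged tubule and the proportion depleted. Their product estimates the material available for imaging.

Electron microscopy will be scheduled for the first day on which most of these cells are depleted and their abundance approaches that of littermates. We will not delay for complete depletion. Each animal's second testis will be stained to confirm protein loss, and measurements will be summarized per mouse.

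Defects will be provisionally attributed to maintenance if the imaged cells had left zygotene by day 0 and zygotene cells on that day retained the protein and normal RPA2 foci.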